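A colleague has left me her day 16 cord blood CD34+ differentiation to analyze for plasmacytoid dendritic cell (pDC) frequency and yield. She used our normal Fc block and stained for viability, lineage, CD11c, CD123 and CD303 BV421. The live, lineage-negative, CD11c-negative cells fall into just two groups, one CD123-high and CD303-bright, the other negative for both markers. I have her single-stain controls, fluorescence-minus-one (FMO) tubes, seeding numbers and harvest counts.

I should gate the single double-positive population in the ordinary way and calculate the yield from these files.

CD303 counts in such cultures become misleading when a CD123-intermediate population also appears positive. Those cells can hold the antibody nonspecifically, probably through CD64, even after a conventional block, and an FMO cannot expose it. That is when I would restain with human IgG plus a commercial Fc blocker. Her samples have no intermediate population. All the CD303 signal lies on CD123-high cells, where it belongs, so there is no doubtful group to inflate the count.

1. I will check compensation with the single stains and look at the time plot for interruptions in flow.
2. I will exclude debris, doublets and dead cells, recording the number of live single cells as my denominator.
3. I will select lineage-negative, CD11c-negative cells and plot CD123 against CD303.
4. I will place the CD303 boundary using its FMO and draw the gate around the CD123-high, CD303-positive cluster. The same gates will apply to all her replicate wells, with a quick look at each to confirm that they fit.
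5. I will divide the events in that gate by live single-cell events to obtain the pDC fraction, and multiply by 100 for the percentage.
6. I will multiply the fraction by the viable harvest count to obtain total pDCs, then divide by the number of CD34+ cells seeded. If she discarded cells when splitting the cultures, I will correct for the portion carried forward.

My summary will give frequency and yield for each well, along with a representative plot and the denominator I used. I will describe the cells as pDCs by surface phenotype, since that is what she measured, and send her the table.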